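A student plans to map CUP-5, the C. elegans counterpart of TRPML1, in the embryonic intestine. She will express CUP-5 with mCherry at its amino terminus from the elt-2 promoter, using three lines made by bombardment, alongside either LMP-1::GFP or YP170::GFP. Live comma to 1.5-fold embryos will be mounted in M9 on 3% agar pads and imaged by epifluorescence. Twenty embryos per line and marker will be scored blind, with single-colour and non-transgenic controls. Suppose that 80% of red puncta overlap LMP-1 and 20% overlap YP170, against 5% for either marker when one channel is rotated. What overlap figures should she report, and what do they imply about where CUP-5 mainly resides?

My first worry is gut granules, whose autofluorescence could make puncta appear in both channels. To explain 80% overlap, though, they would have to dominate the red signal, which the non-transgenic and single-colour controls would expose. They would also inflate overlap with both markers.

Next I wonder about chance overlap. Epifluorescence superimposes organelles at different depths, and rotation underestimates coincidence if it moves signal outside the intestine, so I would keep that comparison within the gut. Even tripling the 5% baseline would leave the LMP-1 result convincing, although the yolk association would become marginal.

Finally, YP170 carries GFP into the lumen, where acid and proteases can extinguish it, whereas the tag on LMP-1 faces the cytosol. Some CUP-5 compartments could therefore contain invisible yolk. That limits what the 20% says about yolk delivery, but those compartments would be degradative ones, consistent with the LMP-1 result.

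I would report 80% overlap with LMP-1 and 20% with YP170, each beside the 5% chance value, or 75 and 15 percentage points above chance. Tagged CUP-5 resides mainly in LMP-1-positive lysosomes and late endosomes, with a minority of puncta associated with fluorescent yolk compartments.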